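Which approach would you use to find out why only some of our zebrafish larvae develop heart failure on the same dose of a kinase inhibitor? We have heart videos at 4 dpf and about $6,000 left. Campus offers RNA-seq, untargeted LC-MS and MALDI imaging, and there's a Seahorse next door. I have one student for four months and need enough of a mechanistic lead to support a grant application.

I'd first check whether the sick larvae simply contain more drug, then spend most of the money on RNA-seq of hearts collected before they fail. By 4 dpf, comparing sick and healthy fish mostly shows the consequences of edema and poor circulation.

1. In month one, find an early predictor. Dose about 100 stage-matched, dechorionated embryos in individual wells and film at 2, 3 and 4 dpf. See whether early heart rate or fractional shortening predicts failure. Use five or so separate pair crosses, since consistent differences between families suggest a genetic contribution.

2. Alongside that, measure internal dose for roughly $1,000. Ask the LC-MS core for a targeted assay on five pools of ten rinsed larvae per outcome, ideally before edema. More drug in susceptible fish would redirect the project toward uptake and clearance.

3. In months two and three, sequence vehicle, predicted susceptible and predicted resistant groups, allowing about $3,500. Use four pools of 30 to 50 isolated hearts per group, matched by clutch, with a low-input library kit. A myl7:GFP line makes isolation much easier, and the student should start practicing now. If nothing predicts outcome, sort at the first measurable decline.

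4. In month four, use the remaining $1,500 to test your best pathway with a drug or F0 CRISPR knockout, asking whether it changes the fraction that fails. Add a structurally unrelated inhibitor of the same kinase to check that the effect is on target.

If heart isolation proves too slow, sequence whole larvae and confirm cardiac expression by in situ hybridization. Seahorse or untargeted LC-MS becomes worthwhile if the results point to metabolism, though the heart contributes little to either whole-larva signal. For untargeted LC-MS, freeze 4 dpf larvae singly so each profile has its own heart video. One larva can give as many usable features as a pool on a sensitive instrument, but this varies between labs, so have the core compare one, two and ten first. I'd skip MALDI because the heart spans too few pixels at routine resolution.

For the grant, an early predictor, a measured internal dose and one intervention that shifts the failure rate would make a strong case.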